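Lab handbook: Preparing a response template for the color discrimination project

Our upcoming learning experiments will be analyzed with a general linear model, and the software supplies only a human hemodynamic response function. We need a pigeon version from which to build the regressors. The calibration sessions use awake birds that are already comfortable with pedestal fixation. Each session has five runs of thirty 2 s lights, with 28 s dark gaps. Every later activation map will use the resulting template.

1. Withhold water overnight under the approved protocol, and return it afterward. Unmotivated birds fall asleep between lights, and a poorly estimated template compromises every later map.
2. Pump 0.2 ml to the beak during every light and withdraw it after 1 s, requiring nothing. This matters most, because it preserves trials you would otherwise discard. The pedestal makes drinking motion negligible.
3. Log a piezoelectric jaw signal, subtracting a reference sensor to cancel scanner interference. The gain from water is unquantified, so check this record whenever responses fade.
4. Identify the entopallium in the first run only. Drinking and reward activate other regions, which should stay out of the template.
5. Detrend the remaining runs and average percent change from the 2 s before onset, keeping selection and estimation independent.
6. Fit the light boxcar convolved with a difference of two gamma densities. Start at shapes 7.7 and 11.5, rates 1.74 and 0.74, and undershoot weight 0.25. Bound the undershoot with pilot data, since it is poorly constrained.
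7. Label the template "light plus water," because regression cannot split coincident events.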